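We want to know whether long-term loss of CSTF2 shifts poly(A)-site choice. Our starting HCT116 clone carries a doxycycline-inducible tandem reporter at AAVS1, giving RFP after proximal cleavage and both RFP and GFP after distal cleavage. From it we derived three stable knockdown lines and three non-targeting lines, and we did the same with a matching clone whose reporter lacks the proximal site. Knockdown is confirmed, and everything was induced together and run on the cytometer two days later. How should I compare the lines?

You can compare their corrected fluorescence ratios directly. The concern in comparisons between lines arises when the reporter is read from transiently transfected plasmid, which can flatten a real difference in processing. Yours is transcribed from a chromosome, at the same AAVS1 position in every derivative. That concern does not apply, and you have no reason to rebuild the lines with piggyBac.

Apply consistent gates for single, living, RFP-positive cells, and obtain each culture's median log2(RFP/GFP). For each condition, subtract the mean value of the corresponding lines without the proximal site. This removes effects of the knockdown on translation of the two proteins. Then estimate the knockdown minus non-targeting difference with a confidence interval that includes the uncertainty in those controls. Your sample size is the number of independently derived lines, however many cells you recorded.

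A negative difference means that depletion shifts the reporter toward its distal site. That conclusion covers this pair of sites. To extend it to cellular transcripts, measure short and long isoforms of several endogenous genes in the same cultures.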